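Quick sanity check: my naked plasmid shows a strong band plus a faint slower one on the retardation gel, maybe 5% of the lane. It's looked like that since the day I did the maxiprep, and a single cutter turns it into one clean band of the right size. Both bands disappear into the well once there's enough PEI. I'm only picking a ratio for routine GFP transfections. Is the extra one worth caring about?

No, it's fine to ignore. The faint band is almost certainly nicked (open circular) plasmid, or possibly a little dimer. Either gives one correctly sized band with a single cutter, and about 5% is normal for a good maxiprep. PEI binds it along with the supercoiled form, so it won't affect your choice of ratio.

Take the lowest ratio that holds both bands in the well as your minimum. That is usually around N/P 2 to 4, but transfection works best with some excess PEI, so make the final choice on cells:

- Try PEI:DNA mass ratios of 2:1, 3:1 and 4:1 for linear PEI, or 1:1, 1.5:1 and 2:1 for 25 kDa branched. For the free base, 1:1 is roughly N/P 8.
- Use 0.5 µg of DNA per well of a 24-well plate at 70 to 80% confluence. Mix it with PEI in 50 µL of serum-free medium and wait 15 minutes before adding it.
- Check GFP at 24 to 48 hours, and keep the lowest ratio that gives good expression with healthy cells.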